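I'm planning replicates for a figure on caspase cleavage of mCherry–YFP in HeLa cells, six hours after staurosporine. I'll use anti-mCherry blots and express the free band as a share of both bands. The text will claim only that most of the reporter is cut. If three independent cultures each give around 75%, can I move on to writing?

You are comparing two molecular species by brightness, and whichever is detected less well will be undercounted. With this antibody target, that can be free mCherry. A faint band can understate cleavage five- to ninefold, perhaps because the fragment transfers poorly.

That would threaten a claim that little is cut, or that a precise amount is. Yours is that more than half is cut, and any missed product would put the true value further above that line. The bias may well be present, but it cannot reverse your answer.

So yes, three closely agreeing cultures would do. Plot each value, label the axis as free mCherry's share of the signal, and write up your claim as planned.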